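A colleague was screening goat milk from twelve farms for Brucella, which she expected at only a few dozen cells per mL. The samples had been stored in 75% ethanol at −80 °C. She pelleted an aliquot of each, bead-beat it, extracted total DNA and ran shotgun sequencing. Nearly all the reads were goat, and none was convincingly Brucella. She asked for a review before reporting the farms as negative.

These negatives are unsafe because goat DNA can crowd out such a scarce target. Re-extract with HostZERO, lysing host cells and digesting their DNA before bead beating. Ethanol storage does not rule this out, and a few tens of Brucella cells per mL can remain detectable. The evidence covers only one species and one kit, so first process split samples with and without depletion, including unspiked milk and milk spiked before preservation. Keep depletion if target reads per million rise and clearly exceed background. Sequence kit blanks too, since reagent DNA can resemble a gain in Pseudomonadaceae.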